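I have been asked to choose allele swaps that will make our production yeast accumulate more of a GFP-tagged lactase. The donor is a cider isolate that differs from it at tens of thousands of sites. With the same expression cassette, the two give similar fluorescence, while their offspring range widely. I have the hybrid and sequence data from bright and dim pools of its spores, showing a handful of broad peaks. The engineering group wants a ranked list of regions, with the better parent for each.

My ranking can only include what the map reveals, and these pools went through one meiosis. A helpful donor allele beside a harmful one would barely register, although it could be an excellent swap.

A locus with effect a, linked to one with effect b, appears as a + b(1 − 2R). For close loci, the recombinant fraction R after n meioses is about r(n + 1)/2, where r is the single-meiosis value. With r = 0.05, equal and opposite alleles show 10% of their effect after one meiosis and nearly 20% after three. Harder sorting would leave them joined, so I need a new population first.

1. I will sporulate the hybrid, then run two cycles of spore isolation, random bulk mating and sporulation. Populations stay large and unselected, since early selection could lose good alleles with their bad neighbors.
2. I will collect over a million haploids of one mating type and sort about 100,000 from each 5% tail of size-corrected GFP.
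3. Time permitting, I will twice regrow each pool for about 20 hours and re-sort it in the same direction. This step gets cut before any meiosis.
4. I will sequence both pools and controls taken before and after a sort that ignores GFP.
5. For each variant, I will calculate G = 2Σ O ln(O/E) from observed and expected allele-by-pool counts, attach the sign of the frequency difference, apply 40 kb tricube smoothing, and call maxima and minima.
6. I will choose a threshold using control peaks divided by experimental peaks as the false discovery rate, then test an independent replicate's overlap against permuted positions.
7. I will rank reproducible regions by signal, nominating those where the donor allele favors brightness.

Other labs have had mixed results with extra meioses, so I will check whether the old peaks actually split and new ones emerge under matched sorting.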